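A T cell displaying little of its receptor can slip through a cytometer's T cell filter. In mice whose innate lymphoid cells are identified by a Rorc reporter, it then joins their count, because T cells carry that reporter too. An independent marker, CD5, exposes the mistake. In general, a genetic label marks every cell able to switch it on, including types its users never surveyed.

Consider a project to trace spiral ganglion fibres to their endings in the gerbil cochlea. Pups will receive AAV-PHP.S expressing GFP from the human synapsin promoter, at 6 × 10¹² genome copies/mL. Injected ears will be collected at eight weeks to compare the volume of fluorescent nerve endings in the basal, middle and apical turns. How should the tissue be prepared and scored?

Here GFP stands for "neuron" as the reporter stood for "innate lymphoid cell". The endings press against much larger inner hair cells, whose fluorescence would merge with theirs and inflate the measured volume.

With this vector and age, the synapsin promoter does label most inner hair cells, possibly because the local dose is high. The preparation must therefore identify them independently. Cut decalcified cochleae at 220 µm perpendicular to the modiolus, preserving rows of hair cells with the neurons supplying them. Stain for GFP, calretinin and parvalbumin, clear, and collect confocal stacks. Recognise hair cells by calretinin together with position, since some neurons also contain it. Record the fraction labelled in each turn, and mask their bodies before measuring endings.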